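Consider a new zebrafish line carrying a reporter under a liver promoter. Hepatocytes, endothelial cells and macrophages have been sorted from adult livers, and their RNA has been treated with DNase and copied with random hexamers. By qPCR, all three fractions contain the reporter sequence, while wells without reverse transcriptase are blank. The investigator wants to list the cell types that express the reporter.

That list requires knowing which strand was detected. Random hexamers copy both sense and antisense RNA, and the two yield the same PCR product, so a whole population can appear positive without containing the message.

The promoter is no guarantee. Two mouse ovalbumin lines share the rat insulin promoter, yet thymic qPCR signal is confined to mature medullary epithelium in RIP-OVAhi and extends to dendritic cells and other antigen-presenting subsets in RIP-mOVA. Antisense RNA is a plausible but unproven explanation, and each new line needs its own test.

First, include nontransgenic fractions and compare reporter and hepatocyte marker levels, each relative to hepatocytes. A large excess of reporter argues against carryover. Next, reverse transcribe each RNA three ways: with the reverse primer for sense RNA, the forward primer for antisense RNA, and enzyme without primer for background. Use tagged primers if background is substantial. Convert to copies with standard curves and subtract background to obtain sense (S) and antisense (A) counts. Report S and S/(S+A), then confirm the expressing cells by in situ hybridization for sense RNA alongside cell markers.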